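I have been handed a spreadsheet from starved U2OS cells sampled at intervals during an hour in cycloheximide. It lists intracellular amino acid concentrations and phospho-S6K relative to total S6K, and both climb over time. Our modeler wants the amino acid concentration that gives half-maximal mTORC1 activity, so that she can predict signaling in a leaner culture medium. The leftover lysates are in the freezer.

Before fitting anything, I need to know whether amino acids were the only input moving. These cells also stopped making NPRL2, which GATOR1 needs to restrain mTORC1. If it halves every 15 minutes or so, as the overexpressed, tagged form does, then 2^(−60/15) leaves one sixteenth at the last sample. My highest amino acid values would coincide with the weakest restraint, and the model could predict too much activity in lean medium.

I will therefore request a drug-free curve. We will starve for 50 minutes, add graded amounts of a complete amino acid mixture with serum and glucose fixed, and harvest 10 minutes later, including a mock addition. I will fit phospho-T389 over total S6K against the intracellular concentrations from that run.

Meanwhile, I can probe the frozen lysates for NPRL2, using an antibody verified on depleted cells. The native protein might be steadier, and its loss is not proven to drive the signal, so I cannot calculate a correction. For now, I will label the spreadsheet as a response to translation inhibition.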